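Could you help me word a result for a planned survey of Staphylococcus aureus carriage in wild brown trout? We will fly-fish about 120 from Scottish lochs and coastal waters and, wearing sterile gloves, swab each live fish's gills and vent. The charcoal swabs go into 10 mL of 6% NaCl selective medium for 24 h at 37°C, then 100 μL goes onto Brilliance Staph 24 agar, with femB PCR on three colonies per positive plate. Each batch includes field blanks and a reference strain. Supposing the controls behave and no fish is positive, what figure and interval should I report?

Let's start with what this method was built for: human and livestock swabs, and foods. It relies on accessible bacteria that tolerate salt and grow at 37°C. Trout are cold and covered in mucus, but salt tolerance and growth at 37°C belong to S. aureus itself, and the little mucus on a swab is heavily diluted in 10 mL. We can reasonably expect the method to transfer.

Could we miss sparse or deeply lodged bacteria? Enrichment can turn a few viable cells into millions, so a light pickup should usually suffice. Bacteria within tissue would escape us, but we are asking about carriage, for which mucosal swabs are appropriate. If we detected only 80% of carriers, our upper limit would move from about 3% to 3.8%. Sensitivity would have to fall to a half to double it, and nothing here suggests such a loss.

So we can write: "S. aureus was not detected by enrichment culture of gill and vent swabs from any of 120 wild brown trout (0%; exact two-sided 95% confidence interval 0 to 3.0%)." We should recalculate for the final catch and give the loch and coastal numbers alongside it.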